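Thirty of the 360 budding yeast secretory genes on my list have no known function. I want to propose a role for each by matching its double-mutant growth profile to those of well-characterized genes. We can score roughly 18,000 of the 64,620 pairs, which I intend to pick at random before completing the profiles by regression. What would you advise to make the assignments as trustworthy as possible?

Your assignments will depend on profiles that are about 72% imputed. When half or more is absent, randomly picked pairs can yield worse estimates than a shared reference panel, so aim to cross 54 randomly chosen genes against all 360.

First, find a dense secretory map. Keep only pairs touching a random 15% of its genes in one copy, and equally many scattered pairs in another. Run your regression on both and correlate its estimates with the removed scores, redrawing 30 times. Add coexpression and protein interaction features, excluding the removed pairs, since these can raise performance by about a fifth in maps this thin. The profiles will still be rough, so treat functional matches as leads to confirm.

Is the panel certain to help? No. It helps when existing early secretory scores are hidden computationally, but labs have reached differing results, and the benefit remains unproven for newly collected screens.

Commit to the 54 genes if they repeatedly outperform scattering in your test. Keep your original design if they underperform, and take the cheaper route if it is a draw.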